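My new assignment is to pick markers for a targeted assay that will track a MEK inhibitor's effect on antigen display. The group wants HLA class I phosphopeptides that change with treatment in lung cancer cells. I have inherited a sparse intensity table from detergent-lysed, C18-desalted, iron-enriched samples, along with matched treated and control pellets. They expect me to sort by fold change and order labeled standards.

I can't trust those fold changes yet. Polymers and detergent survive C18 and can suppress ionization unevenly, while hydrophilic peptides may be lost altogether. I'll look for polymer ladders in unenriched material and prepare the pellets with hydrophilic interaction (HILIC) cleanup.

To keep DNA from choking the enrichment capillary, lysis will include 100 U/mL Benzonase with 2 mM MgCl₂. Each eluate, spiked with phosphopeptide standards and dried, will receive 10 µL of 200 mM ammonium formate and then 90 µL acetonitrile. I'll spin it through 10 µL of rinsed polyhydroxyethyl aspartamide, using 90% acetonitrile/20 mM ammonium formate (pH 3) for equilibration and a 100 µL wash. Two 100 µL passes of 50% acetonitrile/0.2% acetic acid will bring the peptides off.

Before Fe-NTA, the thoroughly dried samples get two 15-minute esterifications in anhydrous 3 M methanolic HCl in the hood. Running longer would divert signal into side products.

Since the evidence favoring HILIC is slim, half of one control will go through C18. I'll choose markers once standard recovery is consistent across conditions.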